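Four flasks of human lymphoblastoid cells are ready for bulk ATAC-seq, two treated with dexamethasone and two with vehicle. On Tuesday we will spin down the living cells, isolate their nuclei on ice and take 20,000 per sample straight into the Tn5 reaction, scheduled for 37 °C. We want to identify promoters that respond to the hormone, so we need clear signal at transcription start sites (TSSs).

The right temperature follows from the state of the chromatin when Tn5 reaches it. After formaldehyde crosslinking, 55 °C concentrates insertions around TSSs better than 37 °C does. Without crosslinking, the same heating reduces that concentration by roughly a quarter. These nuclei pass directly from living cells into the reaction, so they are native and the scheduled 37 °C is correct.

The remaining steps follow from how the reads arise.

1. Fragment yield depends on the balance of enzyme and chromatin, so keep input constant. Take up each set of 20,000 permeabilised nuclei in 6.6 µL PBS with 0.04% BSA.
2. The enzyme must reach the DNA in a suitable buffer. Bring the volume to 20 µL with 10 µL 2× Omni or Nextera buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5.
3. Insertions accumulate in exposed DNA during incubation. Give all four samples 30 minutes at 37 °C, since unequal temperatures could mimic hormone effects on motif accessibility.
4. There are no crosslinks holding the fragments, so overnight reversal is unnecessary. Stop the reaction, purify the DNA and amplify as usual.
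5. Tn5 also cuts mitochondrial DNA. If its share of reads is f, only 1 − f of the sequencing is nuclear, making the minimum depth your nuclear target divided by 1 − f. If f is a quarter, 30 million nuclear reads require 40 million in total.
6. Open promoters collect more insertions than their surroundings. Their contrast is therefore the summit of aggregate TSS coverage divided by coverage 2 kb away. Read this alongside f and the fraction of nuclear reads in peaks, using a pooled peak set because separate calls vary with depth.

Once those checks are satisfactory, confirm coverage at the promoters of interest and compare dexamethasone with vehicle as planned.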